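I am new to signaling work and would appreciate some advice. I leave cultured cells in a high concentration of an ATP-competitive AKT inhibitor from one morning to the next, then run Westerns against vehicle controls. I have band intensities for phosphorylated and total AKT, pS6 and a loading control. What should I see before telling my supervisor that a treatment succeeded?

Your bands reflect both phosphorylation and protein abundance, and a day's treatment can change both. Capivasertib at 25–50 µM, for example, can lower total AKT, so requiring an unchanged band could reject a successful experiment. Normalize every band to your independent loading control, then divide by the normalized vehicle value. Report success when loading is even and pS6 drops, backed by pPRAS40 or pGSK3β, whether or not total AKT declines. Run about three pilots to set cutoffs and learn how your pAKT behaves, since it commonly rises but sometimes falls.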